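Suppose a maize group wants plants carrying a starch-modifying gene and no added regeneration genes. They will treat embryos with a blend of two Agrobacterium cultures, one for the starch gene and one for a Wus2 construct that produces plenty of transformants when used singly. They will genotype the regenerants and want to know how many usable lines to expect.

**Does the construct's record predict the yield?**
No. In RTx430 sorghum, a morphogene vector can work singly yet fail as a helper. Limited evidence shows this for Axig1:Wus2. Maize needs its own check.

**What should they compare?**
They should split one embryo batch between their construct and a PLTP-driven Wus2 and Bbm helper, which works in sorghum. Both get the same starch culture, with single-culture controls alongside.

**What decides the choice?**
Independent, morphogene-free starch events per embryo decide it. They should scale up a helper that yields these, retaining theirs if it performs equally.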